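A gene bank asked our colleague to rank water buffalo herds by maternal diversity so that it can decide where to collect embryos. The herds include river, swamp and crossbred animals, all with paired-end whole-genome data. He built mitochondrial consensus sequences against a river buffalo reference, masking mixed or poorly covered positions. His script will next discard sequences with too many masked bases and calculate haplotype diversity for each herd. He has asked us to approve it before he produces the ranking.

The number of ambiguous bases in a mitochondrial consensus reflects the reference as well as the sample. A deep lineage far from the reference tends to collect extra mixed and missing positions, even with abundant reads, high mapping quality and a 15% allele threshold. His script could therefore reject good swamp-lineage sequences and mask informative sites in those it keeps. The gene bank might then pass over its most diverse herds.

He needs to rebuild each consensus on a reference from the animal's own lineage before filtering.

First, he should place all animals, including those that would fail, on a coding-region tree. Breed labels cannot identify a crossbred animal's maternal lineage. He should then take a complete sequence near the root of each major lineage, screening out any with gaps, nonsense variants, many private mutations or clustered reversions.

Second, he should align every animal to each reference in turn under the same settings. Suitable ones are duplicate removal, properly paired primary alignments, mapping quality above 30, a base quality minimum of 20, a depth minimum of five and mixed calls at minor allele fractions of 0.15 or higher.

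Third, he should count mixed and missing coding positions and run a rank test between references within each lineage. If each suffers on the other's reference, that supports bias. The effect has had little testing across species and pipelines, so this is how he learns its size in buffalo.

Fourth, he should build consensuses from the matched alignments and compare the lineages' counts again. The exclusion limit for each count is Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles. Lineages share a limit only if their distributions agree.

Finally, he can calculate diversity and rank the herds, listing exclusions by lineage. Animals that still fail should be checked for contamination or nuclear copies of mitochondrial DNA.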